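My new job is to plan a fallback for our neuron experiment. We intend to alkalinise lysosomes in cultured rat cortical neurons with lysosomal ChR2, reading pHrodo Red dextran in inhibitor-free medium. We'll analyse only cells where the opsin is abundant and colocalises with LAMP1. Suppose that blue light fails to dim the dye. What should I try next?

Poor targeting would be everyone's first guess, but our selection rule covers that. I notice instead that we're opening a leak while the machinery that fills the compartment is still on. Letting cations out may reduce the voltage a proton pump works against, so that pumping matches or overtakes the leak.

In HEK293T cells ChR2 actually acidifies lysosomes, conceivably by this route. I can only suspect it in neurons, but if V-ATPase responds similarly, I could waste weeks turning up the light on a channel that already works.

Conducting protons doesn't make ChR2 an alkalinising tool while the pump is active. I'll look for pHrodo brightening, then repeat with bafilomycin, where a switch to dimming would implicate V-ATPase. For the drug-free experiment, I'll move to the chloride pump NpHR3.0, stimulated at 594 nm, with lysosomal pHluorin imaged under dim 488 nm light. If it behaves in neurons as in HEK293T cells, that reporter should brighten over one to three minutes.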